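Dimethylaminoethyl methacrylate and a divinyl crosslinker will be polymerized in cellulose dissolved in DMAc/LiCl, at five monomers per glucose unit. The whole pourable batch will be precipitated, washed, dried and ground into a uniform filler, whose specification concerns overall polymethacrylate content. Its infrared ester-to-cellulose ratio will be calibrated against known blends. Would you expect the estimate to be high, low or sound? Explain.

The ester band pools several forms of polymer, and a pooled measurement runs high when it is assigned to only one of its parts. Manganese lost from a hydroponic tank overstates plant uptake in this way, because some goes elsewhere, possibly as a precipitate.

This batch may well contain abundant crosslinked particles, around 30 µm in diameter. In a grafting measurement they could account for most of the signal, and would have to be removed by fivefold dilution with DMAc/LiCl, centrifugation and filtration ahead of the water.

The specification, however, asks for overall content. Particles and grafts both belong in that figure, and both end up in the filler, so the estimate should be sound. Precipitate the whole batch as planned, measure a representative sample of the powder, and report the calibrated value as total polymethacrylate.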